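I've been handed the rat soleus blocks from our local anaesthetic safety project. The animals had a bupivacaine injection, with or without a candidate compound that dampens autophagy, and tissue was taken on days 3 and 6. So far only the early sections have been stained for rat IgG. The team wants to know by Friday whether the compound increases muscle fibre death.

IgG only tells me that a membrane opened. Autophagy-impaired mouse fibres can apparently survive that, even with dystrophin displaced inward, so a simple count might wrongly condemn our compound. I'll call positive fibres leaky when they keep normal size, shape and peripheral nuclei without surrounding infiltrate, and count infiltrated ones as necrotic.

The mouse evidence is slim and rats may differ, so I need those day 6 blocks. Does that region hold full-sized, IgG-free fibres with peripheral nuclei, suggesting survival, or small, centrally nucleated replacements expressing embryonic myosin?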